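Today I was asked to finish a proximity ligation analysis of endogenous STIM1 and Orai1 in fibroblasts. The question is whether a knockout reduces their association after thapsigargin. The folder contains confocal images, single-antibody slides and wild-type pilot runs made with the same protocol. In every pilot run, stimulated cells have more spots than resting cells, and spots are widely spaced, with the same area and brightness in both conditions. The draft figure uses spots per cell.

Counting would let me down if store depletion made spots grow instead of multiply. That can happen when these proteins cluster, and a flat count could then hide a change in association. Labs see different behaviour for reasons still untested, so the evidence I need is from our own controls.

The pilot already supplies it. Spots stay sparse, their size and brightness hold constant, and their number reproducibly follows stimulation. Counting captures the response in these fibroblasts, so I'll keep spots per cell as the readout.

I'll draw the cell outlines without looking at the ligation channel, subtract background, and take one threshold per experiment from the single-antibody slides, making sure it keeps the resting spots. Then I'll count everything above the noise size within each outline. Cells with no spots stay in as zeros.

For each independent experiment, I'll work out the change from resting to stimulated in each line, and then compare those changes between knockout and wild type. The figure can go ahead as drafted.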